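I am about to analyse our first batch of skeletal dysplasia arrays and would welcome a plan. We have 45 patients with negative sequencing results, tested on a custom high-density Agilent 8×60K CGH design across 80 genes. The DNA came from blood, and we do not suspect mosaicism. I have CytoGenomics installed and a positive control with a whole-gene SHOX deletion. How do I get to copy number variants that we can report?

Begin with a deliberately lenient search: ADM-2 at 6, centralization and GC correction on, Fuzzy Zero off, a two-probe minimum, and an absolute mean log2 ratio above 0.3.

You will get false calls, but leave the threshold alone. Scores rise with interval length, so extended low-level artifacts can survive at 8, whereas about half your real variants may vanish. Instead, keep a call only when at least one probe in three reaches +0.5 (gain) or −0.8 (loss). Three-probe calls need two such probes.

Then go through all the plots with a second reader, including genes without calls. Label candidates likely, possible or unlikely given the surrounding probes and noise, and confirm by qPCR before reporting.

Aim for a derivative log ratio spread within 0.2, redo arrays reaching 0.3, and run several patients twice to estimate misses.

Your SHOX control will probably pass any setting, so add known variants spanning two to five probes. Evidence for the exact cutoffs is slim, so compare settings on your confirmed and refuted calls, and relax the cutoffs if genuine ratios look compressed.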